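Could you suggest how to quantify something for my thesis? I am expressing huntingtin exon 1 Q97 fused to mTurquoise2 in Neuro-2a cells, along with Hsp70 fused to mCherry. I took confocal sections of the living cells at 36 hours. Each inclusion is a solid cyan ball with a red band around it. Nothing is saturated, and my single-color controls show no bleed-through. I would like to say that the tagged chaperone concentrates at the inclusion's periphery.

Go ahead with standard radial profiles and report the peripheral enrichment. Rings need checking against a second epitope when they come from immunostaining, where one clone can outline an inclusion that another fills. Your signals come from fusion proteins in living cells, so antibody binding plays no part.

Take each inclusion's central plane, subtract background and define its boundary in cyan. Average the red intensity in concentric bands, then divide by nearby cytoplasmic red intensity. Summarize the edge and center values for each independent transfection, and show a representative profile beside its image.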